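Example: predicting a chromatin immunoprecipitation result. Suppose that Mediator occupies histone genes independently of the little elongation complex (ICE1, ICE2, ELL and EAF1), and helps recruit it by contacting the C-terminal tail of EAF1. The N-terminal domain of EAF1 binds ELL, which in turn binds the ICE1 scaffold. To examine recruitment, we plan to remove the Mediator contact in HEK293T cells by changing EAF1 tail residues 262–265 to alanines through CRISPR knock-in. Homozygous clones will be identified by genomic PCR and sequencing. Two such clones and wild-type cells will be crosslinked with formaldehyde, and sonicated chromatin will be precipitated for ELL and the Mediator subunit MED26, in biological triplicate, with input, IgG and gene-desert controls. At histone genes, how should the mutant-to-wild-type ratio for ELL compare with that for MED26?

The mutation weakens a link between Mediator and the complex containing ELL, while Mediator reaches these genes independently.

One concern is that it might also disrupt assembly of the little elongation complex. However, it changes four residues out of roughly 270, at the opposite end from the ELL-binding domain, and ELL itself supplies the contact with ICE1. Mimicking a twofold recruitment defect would require losing roughly half the functional complex, which is unlikely from such a small tail substitution. An ELL co-immunoprecipitation for EAF1 and ICE1 could confirm this.

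Residual recruitment could also soften the effect. Homozygous clones have no wild-type EAF1, but Mediator only helps recruit the complex, so other contacts or the paralogue EAF2 may retain some ELL. These would have to compensate almost completely to erase the difference, and nothing given suggests that they would.

The mutant-to-wild-type ratio should therefore be lower for ELL than for MED26 in both clones. MED26 should stay near one, while ELL should fall below one, probably remaining above IgG and gene-desert background. The size of the fall cannot be predicted, but this pattern would support recruitment through the EAF1 tail.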